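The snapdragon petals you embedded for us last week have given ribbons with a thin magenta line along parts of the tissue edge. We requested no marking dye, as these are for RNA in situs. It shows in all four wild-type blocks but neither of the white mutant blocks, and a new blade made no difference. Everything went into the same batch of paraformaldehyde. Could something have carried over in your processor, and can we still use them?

This is almost certainly the petals' own anthocyanin, and the blocks should be usable. In snapdragon it can survive fixation and embedding, disappearing only during dewaxing and later processing. The pigment sits in the epidermis, hence the thin line, and processor carryover would have marked the white mutants too.

Photograph each mounted section before dewaxing, as that line lets you compare expression with pigmentation in the same section later.

Before the full run:

1. Examine a spare section still in wax. Colour inside epidermal cells supports pigment, whereas marking dye would coat the surface.
2. Dewax it and take it through your ethanol series and pretreatments, which will probably remove the colour. If it lingers, try another 10 to 15 minutes in RNase-free 70% ethanol.
3. Run a known positive probe and a sense control on wild-type sections to check RNA quality and ensure residual colour won't be mistaken for signal.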